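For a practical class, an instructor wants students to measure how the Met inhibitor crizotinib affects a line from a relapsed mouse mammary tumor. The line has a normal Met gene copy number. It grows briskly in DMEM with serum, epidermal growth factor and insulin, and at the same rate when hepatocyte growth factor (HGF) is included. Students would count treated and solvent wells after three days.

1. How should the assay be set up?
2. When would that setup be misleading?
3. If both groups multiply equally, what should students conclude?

Answer 1. Seed the cells in their ordinary medium, where they already grow well. HGF is the ligand that activates the Met receptor, and it makes no difference to this line's growth, so it can stay in the freezer. Use replicate wells with 500 nM crizotinib or an equal amount of solvent, and express growth as log2(final count/starting count).

Answer 2. It misleads when cells need HGF to divide. One Met-amplified line from a recurrent mouse mammary tumor stalls without HGF despite its extra gene copies, and crizotinib suppresses the growth that HGF supports. Because the picture varies from lab to lab, an uncharacterized amplified line should have its growth and drug response compared with and without HGF. The class's line has no amplification, and its indifference to HGF is already known.

Answer 3. They should take the counts at face value. The controls multiplied, so the drug had growth to act on. Students should report that 500 nM crizotinib does not slow this line over three days.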